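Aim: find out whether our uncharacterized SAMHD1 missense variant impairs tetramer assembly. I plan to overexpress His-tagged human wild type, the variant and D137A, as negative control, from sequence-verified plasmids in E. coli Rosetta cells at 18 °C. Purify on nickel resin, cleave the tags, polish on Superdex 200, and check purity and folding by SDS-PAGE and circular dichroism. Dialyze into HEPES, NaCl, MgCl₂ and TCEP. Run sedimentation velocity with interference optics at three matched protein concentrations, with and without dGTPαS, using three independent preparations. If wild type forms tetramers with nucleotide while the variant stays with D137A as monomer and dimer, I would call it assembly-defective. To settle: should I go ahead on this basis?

Since SAMHD1 destroys the nucleotides that assemble it, my first question is whether the activator will last through a run. dGTPαS can occupy both allosteric sites as well as the catalytic site, so separate GTP is unnecessary. Magnesium supports hydrolysis as well as binding, and the analogue's stereoisomers behave differently, but the usual mixture turns over much more slowly than dGTP. Serious depletion would also show up as poor wild-type assembly, in which case the proposed call would not be made.

The nucleotide absorbs strongly in the ultraviolet, but interference optics avoid that problem. They do register unmatched salts and nucleotide, although dialysis provides a matched reference buffer, and residual small solutes sediment far too slowly to resemble a tetramer of roughly 290 kDa. TCEP should keep the reactive cysteines reduced without appreciably competing for magnesium.

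Next I consider what purification leaves behind or removes. His tags and leached nickel could promote artificial association, but cleavage and gel filtration largely remove that route. Bacterial nucleotides or nucleic acid could travel with the protein and shift its oligomeric state, yet polishing and dialysis reduce them, and the nucleotide-free runs would expose preassembled material. Dialysis should also let existing tetramers dissociate, which provides the right starting state.

Could the variant simply be damaged? Circular dichroism will catch gross misfolding, SDS-PAGE will catch clipping by the protease, and sedimentation itself reveals aggregates. D137A disrupts guanine recognition at the first allosteric site, making it a suitable negative control, while three concentrations help distinguish weakened assembly from its absence. Matching D137A would not separate poor activator binding from a faulty subunit interface, but either impairs assembly.

I would go ahead as planned. I am fairly confident that the risk of an artifact is low, and that the stated pattern would support calling the variant defective in nucleotide-dependent tetramer assembly under these conditions.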